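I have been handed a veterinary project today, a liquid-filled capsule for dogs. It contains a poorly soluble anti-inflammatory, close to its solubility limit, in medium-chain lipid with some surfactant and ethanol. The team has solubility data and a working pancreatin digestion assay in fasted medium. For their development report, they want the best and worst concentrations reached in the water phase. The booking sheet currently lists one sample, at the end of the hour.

My first thought is that the oil holds the drug and digestion lets it out, making the start the worst case. But our benchtop spin will leave fine droplets in the supernatant, and the assay will count everything inside them. The undigested emulsion is probably my best case.

Could the booked sample serve as the worst? I can't rely on it. With this much drug in medium-chain lipid, the first minutes of digestion can send much of it into a heavy oil and some solid. Part then comes back, so after an hour things may look far better than they did earlier. I need one draw immediately before the pancreatin and another roughly 5 minutes after it.

That pattern is known from only one weak acid and its salts, so I will run a scouting vessel with our actual loading and enzyme activity. I will sample the dispersion, then minutes 5, 10, 15, 30 and 60. If minute 5 is lowest and the team needs the exact floor, I will try an earlier point. Wherever the bottom falls becomes my low sampling time.

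At the bench, I will have lipase inhibitor waiting in the tubes, since a sample that keeps digesting no longer represents its time. Every tube gets the same 15 minutes at 9,800 g and 37 °C. The drug-rich oil sits just over the pellet, so my tip must stay well above it.

I will also keep an unspun portion of each draw. After allowing for added enzyme and titrant, I will divide supernatant concentration by total concentration and multiply by 100. If they later compare capsule strengths, I will use absolute concentrations.

I expect one value near the total and one far lower. Anything else sends me back to the time course, because relabelling tubes cannot supply a moment I never sampled. My report will say that these values include droplets and micelles and may not predict absorption.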